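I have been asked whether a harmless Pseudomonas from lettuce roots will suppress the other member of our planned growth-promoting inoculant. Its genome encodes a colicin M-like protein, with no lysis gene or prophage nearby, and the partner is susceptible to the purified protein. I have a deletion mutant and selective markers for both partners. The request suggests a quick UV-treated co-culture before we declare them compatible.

A hasty verdict of "compatible" could mistake trapped protein for harmless protein, since induction does not ensure release. I'll grow the mixture on filter discs for 16 hours, dry it for 4 hours at about 33% humidity, and let it regrow on fresh medium until hour 48. Mutant mixtures and undried discs will run alongside. My score is log10(partner CFU with mutant / partner CFU with producer). I am extrapolating from syringacin M, so I'll also blot cell-free washes to see whether drying frees this protein.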